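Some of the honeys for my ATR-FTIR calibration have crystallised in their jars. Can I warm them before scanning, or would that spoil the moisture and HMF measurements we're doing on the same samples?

Yes, you can warm them. A few hours at 40 °C in a tightly closed container should have a negligible effect on moisture or HMF. I'd still take the HMF portion out first, since standard methods call for unheated honey. You do want the crystals dissolved for ATR, because they change the spectrum and make contact uneven.

1. Stir each whole jar thoroughly before subsampling. The liquid around the glucose crystals is wetter than the honey as a whole, so a scoop from the top is unrepresentative.

2. Set aside the HMF portion, usually 5 g per determination for the White method or about 10 g for HPLC. It will dissolve in water without heating. Freeze it if analysis is more than a few days away.

3. Put another 5 to 10 g in a small, nearly full screw-cap vial and hold it in a 40 °C water bath with the cap above the waterline. Mix occasionally and check after an hour, though coarse crystals can take several.

4. Cool it sealed, then mix any condensation back in and let the bubbles rise. A smear between crossed polarisers will reveal remaining crystals as bright specks.

5. Scan and measure moisture from that vial on the same day, since refractometry also needs fully liquid honey. Keep the scanning temperature consistent, because the water bands shift with it, and scan promptly after loading, as a thin film quickly exchanges water with the air.

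For stubborn samples, take only the FTIR and moisture portion to 50 °C, for just long enough to clear it. Avoid microwaves and hotplates, whose hot spots can generate HMF.

Give the already liquid honeys the same 40 °C treatment so that preparation is consistent across the calibration. If you are also predicting HMF from the spectra, compare warmed and unwarmed portions of two or three honeys under your harshest treatment to confirm that the reference values still apply.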